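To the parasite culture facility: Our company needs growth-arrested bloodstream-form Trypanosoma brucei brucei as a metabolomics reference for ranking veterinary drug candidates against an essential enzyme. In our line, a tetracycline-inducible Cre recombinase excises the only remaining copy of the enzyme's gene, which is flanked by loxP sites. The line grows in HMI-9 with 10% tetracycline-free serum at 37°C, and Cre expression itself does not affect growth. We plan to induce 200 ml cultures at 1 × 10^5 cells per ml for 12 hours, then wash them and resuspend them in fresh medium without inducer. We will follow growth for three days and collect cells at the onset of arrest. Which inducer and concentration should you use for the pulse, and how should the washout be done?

Your pulse has to excise the gene in nearly every cell while leaving no metabolic signature of its own, so both too little and too much inducer could matter.

Tetracyclines can disturb mitochondrial translation, and bloodstream forms still need a mitochondrially encoded ATP synthase subunit. However, about 1 µg/ml is well below the concentrations that inhibit their growth, and exposure ends after 12 hours. Normal growth during Cre induction is reassuring, although it does not prove an unchanged metabolome. Doxycycline works at lower doses, but it is more lipophilic, and its greater stability offers little over so short a pulse. A marginal dose of either risks leaving unexcised cells to overgrow the culture.

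Incomplete washout matters little genetically, because the gene is already lost and lingering Cre does not affect growth. An ethanol stock would add a metabolically active solvent, which water avoids. The wash itself could do more harm, since these cells depend on continuous glycolysis and deteriorate quickly in glucose-free buffer. Chilling adds another stress.

Crowding could also imitate your phenotype. With a doubling time of about six hours, cultures will reach 1 × 10^5 × 2 × 2 = 4 × 10^5 cells per ml by washout. If the remaining enzyme supports another 12 hours of growth, they will reach 4 × 10^5 × 4 = 1.6 × 10^6, close to stationary density.

We would use tetracycline hydrochloride at 1 µg/ml from a fresh, filter-sterilized aqueous stock. After 12 hours, we would pellet the cells at 1,000 × g for ten minutes at room temperature and wash twice in 50 ml of warm, complete HMI-9 with tetracycline-free serum. We would then resuspend them in a fresh flask at 1 × 10^5 per ml, diluting as needed to stay below 1 × 10^6.

We are fairly confident that this will give arrest caused by enzyme loss, though its timing depends on enzyme turnover. As precautions, please confirm excision by quantitative PCR of the locus at harvest, and include Cre-expressing cells without the loxP sites, pulsed, washed and collected at matching density.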